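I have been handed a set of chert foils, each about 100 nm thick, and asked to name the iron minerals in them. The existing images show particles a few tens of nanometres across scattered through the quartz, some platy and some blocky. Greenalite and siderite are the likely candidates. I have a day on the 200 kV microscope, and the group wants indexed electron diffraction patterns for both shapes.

My instinct is to keep the dose low, but that preserves the quartz above and below each particle. Quartz would dominate my patterns, and deleting its known spots would leave double-diffraction spots at g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Quartz amorphizes faster than either candidate at 200–300 kV, so I should let the beam destroy its lattice before I record anything for indexing.

That is irreversible, so I will first calibrate on fresh quartz (4.26 and 3.34 Å) and photograph its textures. Any iron valence measurement also comes first, with a defocused probe, since chemistry can change while diffraction survives.

After saving an initial pattern, I will illuminate the particle and all the quartz in the selected area at ordinary imaging intensity, checking diffraction periodically. If nothing changes, I will condense gradually, avoiding a fully focused probe, which can damage greenalite. My signal to stop is a diffuse halo near 4 Å in place of the quartz spots, with the particle's spots still sharp. I will log flux multiplied by time for later grains.

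Then I can tilt and record, using a nanobeam for crowded particles, irradiating any crystalline quartz that tilting brings in, and blanking when idle. Plates must be edge-on, with the camera length and beamstop set to resolve 0.43 nm⁻¹.

I will index angles and spacings (d = 1/|g|) on several grains. Greenalite needs its roughly 23 Å superlattice as well as the 7.2 Å basal spacing, which its relatives share. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å.

At the original tilt, mineral spots should be unmoved, while new magnetite reflections (2.97 and 2.53 Å) would suggest decomposition. I will check composition by X-ray spectroscopy, taking silicon ratios only from grains spanning the foil.

There are no measured dose thresholds, so an expendable particle goes first. If it fades as fast as quartz, I will use low-dose nanobeam diffraction on foil-spanning grains.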